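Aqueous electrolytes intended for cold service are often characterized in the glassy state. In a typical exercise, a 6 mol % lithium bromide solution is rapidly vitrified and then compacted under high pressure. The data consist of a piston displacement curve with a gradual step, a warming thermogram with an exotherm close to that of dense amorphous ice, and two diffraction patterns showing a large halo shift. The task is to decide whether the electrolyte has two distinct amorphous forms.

Resemblance to water is insufficient, because a single salt-rich glass can soften and recover its volume at nearly the same temperature. The useful evidence is the number of glass transitions.

Prepare a series spanning water to concentrated bromide. Pressure-anneal each glass, for example by reaching 175 K at 1.9 GPa, releasing to 0.15 GPa at 140 K, and quenching. Scan to just above the first exotherm while avoiding crystallization, hold for 30 minutes near 128 K, cool and repeat.

Give the first scan the most weight. A distinct, lower glass transition before the exotherm points to polyamorphism, even when the rescan has a large step. If that lower transition is missing and both scans show the concentrated reference's large step, describe the change as continuous relaxation.

Confirm with diffraction at roughly 2 K spacing. Coexisting halos support two forms, while gradual movement favors relaxation, although salt broadening can conceal coexistence.

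These criteria derive mainly from LiCl, for which laboratories' findings conflict. Locate the loss of the lower transition in your own bromide series.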